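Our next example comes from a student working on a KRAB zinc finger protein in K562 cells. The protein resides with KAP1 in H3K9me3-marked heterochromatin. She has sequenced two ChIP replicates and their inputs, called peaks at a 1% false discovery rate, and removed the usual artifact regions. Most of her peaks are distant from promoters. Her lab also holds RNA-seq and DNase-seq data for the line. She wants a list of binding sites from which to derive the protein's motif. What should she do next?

Begin by asking where this protein is supposed to live. When a factor depends on accessible DNA, significant peaks in closed chromatin are suspect. They are largely distal, they often fail independent testing, and we would remove them by requiring overlap with DNase-sensitive regions.

But her protein resides in heterochromatin. A peak in closed chromatin is exactly what its biology predicts, and demanding DNase sensitivity would throw away the sites she set out to find. She should therefore carry on with the standard analysis.

She keeps the significant peaks that reproduce between replicates, whatever their accessibility. She ranks them by enrichment, extracts about 100 bp around the strongest summits, and runs motif discovery against a background of similar base composition. Since these proteins often bind transposable elements, she checks mapping quality and makes sure the motif is concentrated at summits, as related repeats share plenty of irrelevant sequence. Finally, she confirms a random handful of sites by qPCR in fresh ChIPs. The DNase data can remain an annotation column in her table.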